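Dear colleague,

An hour at 56°C with an RNA-digesting enzyme can change the apparent cargo of vesicles collected from flavivirus-infected cells. Virus particles normally collect alongside them. Heat opens the particles and exposes their RNA, while surviving vesicles protect their own.

Photosystem preparations have a similar problem. Loose pigment accompanies the purified complexes in unequal amounts, so a mutant can seem to have altered built-in pigments until both samples are repurified. In each case an unrecognised companion creates a difference between groups. That brings me to your plan.

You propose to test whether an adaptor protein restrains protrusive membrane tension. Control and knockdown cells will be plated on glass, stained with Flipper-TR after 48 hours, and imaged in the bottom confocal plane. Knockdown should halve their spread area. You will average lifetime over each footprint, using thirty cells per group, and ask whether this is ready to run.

Your average takes in a border whose share differs between groups, so anything included from across that border will contribute unequally. The companion here is probably free membrane curving up at the outline. Smaller footprints contain proportionally more border, biasing the knockdown upward and suggesting extra tension.

Please revise the analysis first. Glass-adhered membrane reads about 0.25 ns below free membrane, and an actin-independent rim of 1–2 µm borders even motionless edges. Unlike virus or pigment, it must be handled by comparison. Put both groups on identical micropatterns that both can fill, and include actin-arrested cells for each. Subtract their profiles at each distance from the outline, then compare the roughly linear decline that protrusion produces beyond the rim, reaching about 10 µm inward.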